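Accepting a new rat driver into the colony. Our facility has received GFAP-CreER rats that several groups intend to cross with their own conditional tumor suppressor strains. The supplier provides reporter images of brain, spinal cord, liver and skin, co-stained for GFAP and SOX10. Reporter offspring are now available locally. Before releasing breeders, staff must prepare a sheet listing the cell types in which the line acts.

The supplier's panel contains nothing that identifies endothelium. In one mouse GFAP-CreER line, sparse recombination in skin vessels suffices for nearly universal angiosarcoma upon Pten/Trp53/Ptpn12 loss, although Pten/Trp53 loss yields no vascular lesions. Whether rats share this labeling must be measured.

1. Match the users' induction regimen and keep untreated controls, because reach can vary with dose and age.
2. Section head, paw and perianal skin, mediastinum and major organs, since rare cells escape gross inspection.
3. Include CD31 throughout to reveal vessels, with PROX1 to recognize lymphatics.
4. Locate vessels before viewing the reporter, then confirm overlap using ERG and confocal stacks. This matters most, because labeled endothelium easily passes for adjacent glia.
5. Record the labeled endothelial fraction per site across several rats, as positives can cluster. No positives in 3,000 cells puts the 95% upper limit near 0.1%.
6. If any are positive, co-stain Cre and CD31 to assess ongoing expression. Advise users to watch for dark skin lesions, since each gene combination may behave differently.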